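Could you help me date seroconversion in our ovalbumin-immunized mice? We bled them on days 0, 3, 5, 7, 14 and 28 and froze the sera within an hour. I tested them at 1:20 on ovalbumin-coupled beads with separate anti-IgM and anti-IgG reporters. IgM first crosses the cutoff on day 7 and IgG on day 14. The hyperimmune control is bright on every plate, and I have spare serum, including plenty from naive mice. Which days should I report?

Normally you would report the first bleed above cutoff, but that may date the response too late. Promptly frozen serum retains complement, which probably blocks the reporter and can cut signals two- to tenfold. Your bright control would survive that loss, whereas a faint day 5 response might vanish. Further dilution can uncover plentiful IgG but may never reveal scarce IgM.

Split early, peak, late and naive sera, and heat one portion of each, undiluted, at 56°C for 30 minutes, once only. Run both portions together at 1:20, 1:40, 1:80 and 1:160. Divide heated by unheated median fluorescence. Ratios clearly above those of naive sera suggest interference.

Calculate each cutoff as the mean plus three standard deviations of about 25 naive sera, matched for isotype, dilution and treatment, because heating can raise background.

Laboratories have had mixed results, so check that heating separates your weak samples from negatives better. If it does, retest every bleed heated, probably at 1:20, and take the onset days from that run. Otherwise, keep the serum unheated.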